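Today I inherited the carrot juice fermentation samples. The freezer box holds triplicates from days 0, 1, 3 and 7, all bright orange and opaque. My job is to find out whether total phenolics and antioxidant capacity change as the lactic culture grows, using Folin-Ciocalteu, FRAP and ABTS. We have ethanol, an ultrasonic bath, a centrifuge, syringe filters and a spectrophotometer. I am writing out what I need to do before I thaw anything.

The essential thing is to leave the solids in until the colour has developed. They scatter light, so they must come out eventually, but they probably carry reactive compounds that sonication does not release. Removing them at the start could lower Folin values by roughly a fifth to a third, and a fast spin can lose at least as much as a membrane. If that share shifts during fermentation, my trend will be distorted, and no single correction factor will repair it. Neat triplicates and good recovery of a soluble spike would give me no warning.

I will sonicate one volume of juice with four volumes of ethanol for 30 minutes. I will resuspend each extract before every dilution or transfer, then run the full reaction on the cloudy aliquot. Only then will I pass it through 0.22 μm Nylon 66 and read promptly, at 760 nm for Folin. Filtering can be slow, so I will stagger the tubes to keep reaction times equal.

Standards and reagent blanks get the same handling. Gallic acid equivalents are dilution factor × (blank-corrected absorbance − intercept) / slope, counting the fivefold extraction in the dilution factor.

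I also need controls. Reading reacted standards with and without filtration will show whether nylon binds dye, which in ABTS would pass for antioxidant activity. A filtered sample blank without colour reagent will show the carrot's own absorbance, and two dilutions should give the same final concentration.

Support for this approach is limited to one juice and membrane type, so I will split the day 0 and day 7 extracts and calculate the shortfall as 100 × (1 − result clarified before / result clarified after). If it is negligible in both, I can clarify first. Either way, I will note that Folin also detects reductants such as ascorbate.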